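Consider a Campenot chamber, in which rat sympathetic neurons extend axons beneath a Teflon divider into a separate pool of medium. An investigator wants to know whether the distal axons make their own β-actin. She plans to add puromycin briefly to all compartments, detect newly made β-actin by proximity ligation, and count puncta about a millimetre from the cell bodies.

Distance and a brief pulse cannot establish where a protein was made. In microfluidic rat cortical cultures, 15 minutes of puromycin on cell bodies alone yields axonal Rtn-1C puncta across 750-µm grooves. Whether Campenot cultures share this crossover is unsettled, so begin with the cortical procedure and check. Pulse only the axons (1.8 µM, 15 minutes) and fix immediately. Pretreat control axons with 40 nM emetine for 90 minutes. Pulse a sister chamber somatically, and image both sides throughout. Conclude local synthesis when axon-only signal exceeds emetine background and cell bodies stay virtually unlabelled.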